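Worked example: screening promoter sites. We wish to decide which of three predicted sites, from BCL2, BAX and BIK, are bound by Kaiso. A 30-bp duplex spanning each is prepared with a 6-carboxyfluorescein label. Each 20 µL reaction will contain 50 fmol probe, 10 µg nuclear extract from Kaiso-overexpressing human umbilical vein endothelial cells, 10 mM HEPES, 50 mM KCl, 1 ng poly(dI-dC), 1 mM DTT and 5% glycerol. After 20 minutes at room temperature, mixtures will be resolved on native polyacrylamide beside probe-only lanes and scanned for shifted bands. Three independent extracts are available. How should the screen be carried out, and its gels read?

A shifted band tells us only that something has slowed the fluorescent DNA, and 10 µg of nuclear extract contains many proteins that bind almost any duplex. Poly(dI-dC) should absorb them, so let's compare amounts. Our 50 fmol of probe weighs about 1 ng, and we have just 1 ng of competitor, roughly a thousandth of the usual amount. Even without Kaiso, we would expect all three probes to give shifts, smears or material stuck in the wells. Probe-only lanes cannot distinguish these from Kaiso binding.

We could also miss a real site if it depends on methylated CpGs, since synthetic duplexes are unmethylated unless ordered otherwise. Kaiso's TCCTGCNA motif needs no methylation, so we should check which type each prediction is.

As written, the screen will probably make all three sites look bound. We should first titrate poly(dI-dC) over roughly 0.5 to 2 µg per reaction, using a known Kaiso site and its mutant, and methylate candidates where appropriate. Then we test each probe with all three extracts. We score it as bound only if a discrete band is removed by about 100-fold excess unlabeled site, survives mutant competitor, and is supershifted or disrupted by anti-Kaiso but not control IgG.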